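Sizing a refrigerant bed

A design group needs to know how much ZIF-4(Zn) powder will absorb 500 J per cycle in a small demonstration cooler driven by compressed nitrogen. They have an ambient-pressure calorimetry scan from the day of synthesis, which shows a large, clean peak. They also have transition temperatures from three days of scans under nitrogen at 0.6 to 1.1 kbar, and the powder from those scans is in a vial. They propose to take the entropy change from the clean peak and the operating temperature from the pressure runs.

A bed sized this way could be about ten times too small, because that entropy change belongs to powder that has never met compressed gas. Within hours, and far below published collapse thresholds, nitrogen entering the pores can lastingly shift the transition by tens of kelvin and deactivate much of the mass, partly as a dense polymorph. The exposed powder is a new material, and the design must rest on its properties.

1. Complete the fresh baseline with diffraction across the transition. Record the untransformed fraction and particle size, since coarse crystals may never switch.

2. Hold fresh portions under working conditions for increasing times, extending beyond a day. Rescan each at ambient pressure until peak position and area level off. Scan the vial's contents too, searching widely for a weak, displaced peak.

3. Quantify the exposed powder's phases by diffraction above and below its transition. Using fractions of total mass, calculate the active fraction f = 1 − w(dense) − w(untransformed) and ΔS(active) = ΔS(total)/f. The latter is a lower bound if any inactive material goes uncounted.

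4. Pair the pressure runs with the post-exposure ambient scan, but fit dT/dp to pressurized points alone, because some gas probably escapes on venting.

5. Compare the slope with Δv/ΔS(active), where Δv is the specific volume change, and check isobaric heats against isothermal pressure sweeps.

6. Estimate the minimum charge as m = 500 J/[T × ΔS(total)], using the operating temperature and the exposed powder's plateau value. The total-mass value applies because the bed holds inactive powder too.

7. Remeasure after storage and cycling. Falling heat at a nearly constant slope suggests further loss of active mass.

The evidence for these magnitudes is limited to ZIF-4 in nitrogen, so use the exposure series to set the actual allowance. Reactivation is untested, and evacuation is unlikely to undo the dense phase.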